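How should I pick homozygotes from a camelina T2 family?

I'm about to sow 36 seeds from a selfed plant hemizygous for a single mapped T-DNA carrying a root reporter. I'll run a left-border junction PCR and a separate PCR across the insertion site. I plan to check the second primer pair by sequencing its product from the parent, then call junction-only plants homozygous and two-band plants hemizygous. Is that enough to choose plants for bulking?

Sequencing the parent's product won't validate the two-band calls. Flanking primers can read perfectly on target in a hemizygote, yet amplify a related locus of the same size when both target copies contain T-DNA. Every homozygote in a family can then pass as hemizygous. This is established for one camelina insertion site, though some others score normally. The likeliest template is a homeolog in another subgenome.

Start by running your assay on at least 12 carriers. About a third of carriers should be homozygous, so if roughly that share has no flanking band, your scoring rule is fine. If few or none lack it, the ratio can't tell you whether homozygotes are disguised or missing. In that case, do this:

1. Send both products from each two-band plant for sequencing, plus the flanking product from an untransformed plant. That's two reads per candidate. What matters most is that the band comes from the actual plant you want to call.

2. Line up each flanking read with the plant DNA portion of the junction read, which tells you the sequence of the copy your T-DNA landed in. Make sure the overlap includes bases that tell the related copies apart.

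3. Take a match as support for a hemizygote. Consistent mismatches mean the band is off target, and if your untransformed control matches, that plant is probably homozygous.

4. If you find off-target bands, order new flanking primers. Put more mismatches to the homeologs at their 3' ends and also set them farther apart.

Should every carrier read on target, suspect something abnormal about the insertion and try a different event first. That pattern sometimes comes with a junction that won't amplify, and nobody knows its cause.

Otherwise, rerun the family with the new pair. Check that the wild type and on-target siblings still give the flanking band, and bulk the carriers that no longer do.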